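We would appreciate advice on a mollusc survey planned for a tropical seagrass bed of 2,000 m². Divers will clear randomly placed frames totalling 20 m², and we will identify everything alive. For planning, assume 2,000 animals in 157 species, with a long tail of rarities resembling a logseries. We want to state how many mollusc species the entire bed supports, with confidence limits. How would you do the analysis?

Under a logseries, the species in your frames can be treated as a binomial draw from all those in the bed. Each has detection probability ln(1 + a/ω)/ln(1 + A/ω), where a is the cleared area, A is the bed's area and ω is a fitted scale. The area-based variance is built on this, and it is the one you should use.

The tempting alternative is Fisher's variance for a species count. For a rich fauna sampled at 1%, it understates the standard error about three- to fivefold, however well the logseries holds. The area-based version brings coverage back to about 95% under that model.

First, put your s = 157 species and n = 2,000 animals into s = α ln(1 + n/α), and solve to get α ≈ 39.9. Next, calculate ω = aα/n ≈ 0.399 m² and the total, S = α ln(1 + A/ω) ≈ 340.

Then work out U = S − s ≈ 183, x = a/(a + ω) ≈ 0.980 and X = A/(A + ω) ≈ 1.000, and substitute them:

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x) ≈ 465.

Your 95% margin would be 1.96√465, or about 42 species, whereas Fisher's formula suggests only about 10.

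Confirm this shortcut by generating about 1,000 samples from the fitted model and estimating S afresh from each. Take the simulated limits if those estimates scatter more than your standard error allows.

Finally, run a chi-squared test on the abundance classes. Even a good local fit leaves room for bias, since a lognormal community can inflate S by about 60% and a geometric one can double it. Molluscs may also be patchy, and coverage under clumping is still an open question.

With these counts, write "340 ± 42 species, assuming logseries abundances throughout the bed".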